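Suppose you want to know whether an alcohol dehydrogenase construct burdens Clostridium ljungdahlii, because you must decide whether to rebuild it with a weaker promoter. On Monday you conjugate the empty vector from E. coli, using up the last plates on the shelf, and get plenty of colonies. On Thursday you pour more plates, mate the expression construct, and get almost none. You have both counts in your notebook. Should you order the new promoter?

Not yet, because you also changed the agar. Fresh plates are wetter, and wet matings transfer poorly, probably because the partners aren't held together. Water can therefore pass for a harmful gene.

Repeat both matings side by side on one batch of anaerobic plates, aged two weeks. Transfer is rare, so pellet 40 mL of each partner and spread them together in roughly 100 µL. Leave the bag off and let everything dry. Then compare transconjugants per recipient. We can't confidently predict how much moisture explains, so also run the empty vector on fresh agar.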